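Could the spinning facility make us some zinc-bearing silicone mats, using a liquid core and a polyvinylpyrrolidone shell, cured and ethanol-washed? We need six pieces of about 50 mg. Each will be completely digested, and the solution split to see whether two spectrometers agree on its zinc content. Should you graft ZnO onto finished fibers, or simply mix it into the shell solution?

We normally approve a run from its fresh fibers, with processing still to come, and early progress can exaggerate final success. Fly larvae short of molting hormone, for instance, may manage one molt on extra cholesterol and then stall. With ZnO in the shell, handsome fibers can likewise end up as a nearly airtight film, possibly because the silicone cures poorly. That is why breathable mats are cured and washed before UV grafting.

To mislead you, however, the lost structure would have to affect your answer. Digestion destroys fibers and films alike, and both instruments receive the same solution. We will therefore take the shorter route, put ZnO in the shell, cure, fix the particles with two hours of 365 nm light at 5 mW/cm², and then wash. Plan your dilutions around roughly 1 wt% retained ZnO.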